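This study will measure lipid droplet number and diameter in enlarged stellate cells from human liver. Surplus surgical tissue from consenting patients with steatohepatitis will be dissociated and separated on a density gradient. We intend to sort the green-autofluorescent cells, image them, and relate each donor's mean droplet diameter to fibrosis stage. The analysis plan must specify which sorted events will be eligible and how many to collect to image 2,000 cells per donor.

We will not assume that the most granular events are the best cells. In mice fed a choline-deficient, high-fat diet (CDAHFD), the highest side scatter yields mostly opaque cells with no measurable droplets, and medium scatter roughly doubles the intact share, from a quarter to a half. Both forms are bright green. Nobody can yet say that human cells behave likewise, so a pilot will set the gate.

Tissue will be processed and sorted on the day it arrives. We will collect small samples of bright singlets at medium and high scatter. These and a pre-sort aliquot will be examined for droplets, opacity and trypan blue uptake, which will also confirm whether green fluorescence finds the intended human cells at all.

The event target will be 2,000 divided by the product of measured recovery per event and intact fraction. Any viable opaque cells will be collected and described separately.

If the pilot shows the medium band to be clearly more intact, we will fix an upper scatter limit for the study. Failing that, all bright singlets will be eligible.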